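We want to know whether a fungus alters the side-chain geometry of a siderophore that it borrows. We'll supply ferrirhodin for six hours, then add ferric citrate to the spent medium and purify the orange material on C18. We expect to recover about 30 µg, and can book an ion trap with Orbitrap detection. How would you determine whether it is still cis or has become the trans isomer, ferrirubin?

Your recovery loads the molecule with metal just before you ask a question about its shape. An MS/MS spectrum describes the whole selected ion, metal included, and two ligands with distinctive spectra of their own can become hard to tell apart once complexed. Ferrirhodin and ferrirubin are such a pair. Recovered material would resemble what you supplied whichever geometry it had, and you could wrongly report that the fungus leaves it alone.

You can settle this without chemical degradation by fragmenting the iron-free ligand. Process some unused ferrirhodin first, both to test the procedure at your scale and to provide a cis reference. Give the aqueous complex 30 minutes at 60 °C with excess 8-hydroxyquinoline, extract it five times with chloroform, and desalt the aqueous phase on C18. Select the protonated ligand at m/z 958.47, avoiding metal adducts, and start at 35% normalized collision energy.

Unchanged material will mainly shed one, two and three acyl groups, at 112.052 Da each. The trans form instead expels an internal hydroxyornithine, 130.074 Da, with all three acyl groups still attached, so look for a prominent 828.399 accompanied by 716.35. The mechanism is unknown and molecules with mixed side chains are untested, so compare any intermediate pattern with both standards, and don't read it as a percentage converted.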